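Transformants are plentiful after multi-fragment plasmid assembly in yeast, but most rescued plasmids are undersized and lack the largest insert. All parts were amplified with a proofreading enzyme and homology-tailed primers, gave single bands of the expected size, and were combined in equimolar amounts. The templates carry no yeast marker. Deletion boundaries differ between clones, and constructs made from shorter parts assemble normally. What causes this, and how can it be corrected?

Suspect incomplete ends on the largest insert first, especially above 3 to 4 kb. A long PCR product can lack its homology tails yet look full size. Yeast then closes the plasmid without it, probably by end joining, giving varied boundaries.

To check, reamplify the diluted fragment with 20-base primers matching its outermost bases (the tailed primers would rebuild missing ends). Include a no-template control and a correct plasmid. If only the plasmid amplifies, remake the insert from the original template with another polymerase, such as PrimeSTAR GXL, even at some cost in fidelity, and retest.

Mispriming can also produce short molecules carrying both tails, which close the plasmid efficiently without forming a visible band. Gel-purify the full-length product under blue light, since column cleanup retains most of these, and use a two- to threefold molar excess over the other inserts. When repeating the PCR, raise the annealing temperature, allow generous extension and stop at about 25 cycles.

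The next possibility is selection against the intact insert, in yeast or during rescue in E. coli. Recombination between repeats is less likely because it gives recurring boundaries.

To distinguish these, run PCR across the insert on the original yeast colonies and examine the deletion junctions. Primer sequence joined directly to an internal or unrelated site indicates mispriming. An insert that is intact in yeast implicates rescue, so use a stability strain at 30 °C or a lower-copy bacterial origin. Deletions that persist in yeast with gel-purified, end-checked DNA suggest toxicity, which calls for a CEN backbone and a weaker or repressible promoter.

If size alone remains the obstacle after changing polymerase, split the insert into two or three pieces with overlaps of 60 bp or more. Confirm the final construct by whole-plasmid sequencing.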